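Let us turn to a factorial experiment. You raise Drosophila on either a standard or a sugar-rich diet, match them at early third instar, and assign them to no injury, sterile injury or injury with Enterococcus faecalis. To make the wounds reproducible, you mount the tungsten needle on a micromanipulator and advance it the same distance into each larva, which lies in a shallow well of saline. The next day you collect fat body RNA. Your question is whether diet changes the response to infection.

A quick analysis of that experiment could credit diet with effects that really come from torn organs. The manipulator controls where the needle goes, but the animal is still pressurized, and in saline its gut and fat body will often spill through the opening. Some larvae die, and others reach your tube damaged. If that happens more on one diet, you may see an interaction that has nothing to do with immunity.

So keep your instrument and change the liquid. Make the wound under mineral oil, which keeps the organs in the body.

Beneath the needle, lay roughly eight thicknesses of parafilm carrying 50 µL of oil. Wash the larvae. Those to be infected get a quick bath in bacteria, at an OD600 of 10 in PBS, before entering the oil, and what clings to them is sufficient. The others go straight into clean oil. Bring a tip of about 1 µm into the flank of the seventh or eighth abdominal segment. Then give every group, even the uninjured, ten minutes on ice while still in oil. We think the cold reduces contractions as the wound starts to close. Throw out animals with exposed organs, return the rest to fresh food of their own diet, and require a melanized clot on each wounded larva you collect.

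Why keep both controls on both diets? A clean wound can itself alter immune and lipid transcripts. To show that infection took, compare bacterial 16S rRNA, relative to a host transcript, with the level in uninfected larvae, whose gut bacteria also give a signal.

I should tell you that the advantage of oil has been seen at the bench but not quantified, and its mechanism is untested. Check it on each diet by scoring extrusion after the cold step and survival a day on. Should extrusion persist, make sure the site is submerged, and after that adjust the needle's travel.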